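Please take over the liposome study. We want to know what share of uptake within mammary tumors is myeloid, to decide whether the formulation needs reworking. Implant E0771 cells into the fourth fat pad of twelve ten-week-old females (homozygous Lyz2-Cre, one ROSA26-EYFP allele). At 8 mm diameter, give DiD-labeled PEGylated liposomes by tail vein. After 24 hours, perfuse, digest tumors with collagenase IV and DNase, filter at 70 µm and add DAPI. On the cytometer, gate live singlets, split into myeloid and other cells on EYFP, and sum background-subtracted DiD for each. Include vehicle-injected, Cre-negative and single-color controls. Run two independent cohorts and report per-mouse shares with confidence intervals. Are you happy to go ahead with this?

The reported share depends on each DiD-containing cell reaching the cytometer and being assigned to the right group. Perfusion removes most circulating liposomes, and the controls address autofluorescence and spillover. DiD can transfer between membranes, but its long lipid chains generally keep it well enough anchored for a first assessment of cellular uptake. Digestion and filtering will lose some cells unevenly, so the result describes recovered live cells, an acceptable limit unless the decision is close.

The assignment step is more troubling. EYFP marks cells that have expressed enough Lyz2-driven Cre to recombine the reporter. That includes most macrophages and neutrophils, but labeling is less complete in monocytes and poor in many dendritic cells. Mammary tumors continually recruit monocytes, so a substantial myeloid population could be EYFP-negative. The reporter is also fairly dim against macrophage autofluorescence. Every missed cell has its DiD removed from the myeloid total and credited to the other group, where it could be mistaken for tumor-cell delivery.

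As a rough illustration, if myeloid cells held 80% of the signal and EYFP captured 70% of that, the reported share would be 56%. Cre-negative controls cannot reveal failed recombination, and a second cohort would reproduce the bias.

Two Cre copies may improve recombination but cannot guarantee completeness. They also eliminate lysozyme M, although that enzyme has no obvious major role in liposome uptake, so rebreeding seems unwarranted.

The study should proceed with one change: stain the digests with an Fc-blocked antibody panel for CD45, CD11b and CD11c, using fluorophores compatible with DiD and EYFP, and define myeloid cells by those markers regardless of EYFP. The reporter alone is very likely to underestimate myeloid uptake. The size of the error is uncertain, but it could make a formulation that needs reworking look acceptable.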